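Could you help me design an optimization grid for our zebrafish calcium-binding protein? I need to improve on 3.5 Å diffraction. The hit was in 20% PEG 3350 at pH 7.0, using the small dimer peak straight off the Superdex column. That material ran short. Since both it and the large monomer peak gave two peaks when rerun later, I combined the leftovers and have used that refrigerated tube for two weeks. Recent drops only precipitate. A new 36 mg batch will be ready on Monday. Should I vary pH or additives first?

Start by repeating the original condition with freshly separated dimer. Your two forms exchange slowly, so the combined, stored tube is a different sample from the one that crystallized. A grid built on it could fail in every well. The shortage may also be fixable, because a small dimer peak can become the larger one after several days at 4 °C.

1. On Monday, put 18 mg in the refrigerator at several mg/mL. Avoid diluting it, which favours monomer.
2. Run the other half, keeping the peaks apart and leaving out the fractions between them. Set your hit condition with each immediately, and flash-freeze the remainder in small portions.
3. From Tuesday until at least Thursday, inject the stored half at a fixed volume and concentration. Divide the dimer area by the total area of both peaks. Tuesday's value alone could miss much of the rise.
4. When the value plateaus, run that half preparatively. Do so earlier if the void peak grows or recovery slips. Check for clipping and disulfide links on gels with and without reductant.
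5. Prepare the grid beforehand, perhaps 14 to 24% PEG against pH 6.5 to 8.0. Concentrate and dispense as soon as the protein elutes. This timing matters most, since dimer left waiting may stop crystallizing. Give monomer the same grid at the same mg/mL and temperature.
6. Reinject each pool one and three days later, and test a thawed portion. Use only fresh or promptly frozen protein for subsequent additive screens.
7. Label plates with species and hours since elution, and keep them for months in case a better crystal form appears.

Experience with this approach is limited, and I cannot promise that it explains your precipitate. Put a few drops from the old tube beside Monday's fresh dimer to check.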